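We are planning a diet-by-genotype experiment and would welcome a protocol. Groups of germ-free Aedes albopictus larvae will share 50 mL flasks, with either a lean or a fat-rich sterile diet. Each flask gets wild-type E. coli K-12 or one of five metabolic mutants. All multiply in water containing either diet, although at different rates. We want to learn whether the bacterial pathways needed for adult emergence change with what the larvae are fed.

Most people would even out the growth rates by loading every flask with 10⁸ CFU/mL. That effectively adds a third food to both diets, namely bacteria raised in rich medium. Larvae digest them, which is probably why heavy inoculation can completely conceal a mutant's defect. You could lose the very interaction you are looking for. Build the experiment around a start near 10³ CFU/mL.

1. On each diet, try wild type at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL. Include axenic flasks and a known defective mutant if you have one. Select the lowest dose that gives dependable wild-type development on both. This pilot matters because the supporting evidence is limited and comes from another mosquito species reared singly.

2. Wash overnight cultures and dilute them serially in sterile water. The volume needed is target density times final volume divided by stock density. For 10³ CFU/mL, include 500 µL of a 10⁵ CFU/mL suspension in your 50 mL. Confirm delivery by plating.

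3. Set up every strain on both diets at the chosen dose, holding larval numbers and rations constant. Use replicate flasks and independent experiments. Add matching flasks at 10⁸ as a rescue comparison.

4. Sample the water repeatedly for CFU, and plate washed larvae, including fourth instars. This is how you account for the unequal growth rates.

5. Record adults, stalled larvae, pupal deaths and development time. Fit adulthood with a binomial mixed model containing strain, diet, dose and their interactions, plus random effects for experiment and flask.

6. Where development suffers despite normal counts, suspect a metabolic contribution on that diet and complement the gene. Recovery at 10⁸ would fit compensation by bacterial biomass, without proving it. Where counts are also low, try intermediate doses before interpreting the result.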